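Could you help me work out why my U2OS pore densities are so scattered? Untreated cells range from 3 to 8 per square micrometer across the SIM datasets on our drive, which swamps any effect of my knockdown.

My first suspect is variation in imaging and spot calling between datasets. U2OS cells do vary, but technical differences could account for much of that range. The quickest test is to plot untreated densities by session and coverslip, then view the five highest and five lowest nuclei with their spot calls overlaid. Differences between sessions point to the first two causes below, while scatter within a coverslip points to the last two.

1. Reconstruction or detection may differ. Weak signal can reconstruct into pore-like noise, while a fixed threshold misses dim pores. Check the raw data with SIMcheck, exclude stacks with poor modulation, and reprocess consistently. Set thresholds relative to each image's noise, and confirm that the nuclear interior gives almost no calls.

2. The samples may not be comparable. Antibody, fixation and permeabilization all change how many pores you detect. If density tracks raw brightness, suspect labeling, and only compare samples stained together.

3. The measured area may be wrong. Projections can include both surfaces of these flat nuclei, nearly doubling density, while a single slice loses pores where the envelope curves away. Count a flat patch of at least 20 square micrometers on the lower surface, using three to five slices, and divide by that patch's area. Check the pixel size too, since reconstruction usually halves it.

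4. Some spread is biological, because pore number and nuclear area change at different rates through the cycle. Plot density against area and integrated DAPI from widefield images, match confluence, and exclude newly divided or multinucleate cells by rules set beforehand.

Start by reanalyzing about 20 control nuclei this way. If the spread tightens, process the rest blind and compare each knockdown with its same-day control, treating experiments as your replicates.

If the archive lacks matched controls, run three fresh experiments with about 30 nuclei per condition and a nontargeting control. Co-stain for your target if possible, since cells that escape knockdown can hide a real effect.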